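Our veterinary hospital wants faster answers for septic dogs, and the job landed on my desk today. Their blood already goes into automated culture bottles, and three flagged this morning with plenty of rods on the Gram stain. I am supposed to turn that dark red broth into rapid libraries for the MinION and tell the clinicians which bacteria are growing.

A rushed protocol would treat this broth as blood and strip out the canine cells, risking dirty DNA that destroys pores. After culture, bacterial DNA usually dominates. If a third is host, depletion buys at most 1.5 times the data.

I'll extract the broth as it comes with an inhibitor-removal kit such as BiOstic Bacteremia, use 1.8× AMPure XP beads whenever A260/230 falls under 2.2, and pool only clean extracts. Mapping to the dog genome will remove host reads and check that fraction, which I am borrowing from human cultures.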